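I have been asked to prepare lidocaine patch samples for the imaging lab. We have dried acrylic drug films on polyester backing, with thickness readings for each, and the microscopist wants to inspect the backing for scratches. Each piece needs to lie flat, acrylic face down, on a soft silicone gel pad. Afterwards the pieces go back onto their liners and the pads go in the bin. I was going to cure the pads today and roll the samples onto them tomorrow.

Does this joint need to last? If the gel were a patch's skin adhesive, I would coat it as a liquid onto the well-dried acrylic and cure it there, because precured gel can separate from acrylic during removal. Here the pieces have to come off the pads, so easy separation is useful, and curing in place would work against me. I will cure the pads separately according to the supplier's instructions, roll the samples on lightly, and lift them off once the imaging is finished.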